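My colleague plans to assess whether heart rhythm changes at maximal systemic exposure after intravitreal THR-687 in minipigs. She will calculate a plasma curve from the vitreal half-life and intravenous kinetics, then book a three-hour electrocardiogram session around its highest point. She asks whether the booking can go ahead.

In minipigs, intravitreal THR-687 peaks in plasma at roughly 12–24 hours, although direct vitreous-to-blood modeling predicts two. Her session would therefore end too soon. Labs differ on peak timing, so she should simulate both direct and delayed entry, then check with a pilot sampled densely from hour one through three vitreal half-lives, tailing to six. If the direct curve matches, the booking stands. If the peak is later, she should fit a transit compartment between vitreous and blood, and move the recording to cover the measured peak.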